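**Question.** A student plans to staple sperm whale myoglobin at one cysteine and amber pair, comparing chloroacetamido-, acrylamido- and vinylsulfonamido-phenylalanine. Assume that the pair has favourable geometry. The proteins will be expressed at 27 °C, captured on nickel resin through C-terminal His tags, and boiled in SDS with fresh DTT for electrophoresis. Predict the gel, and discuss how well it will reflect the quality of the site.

**Model answer.** Disulfide-linked dimers are an obvious concern with an added cysteine, but the DTT will reduce them.

More important is that three reactive designs will all be judged after a single kind of workup. Good geometry makes the intended bond possible without forbidding others, so the products report on the preparation as well as the design. When samples share both a site and a workup, agreement among them cannot show which is responsible.

In myoglobin, His tagging with nickel purification gives variable amounts of dimers and oligomers with all three electrophiles, even at good sites. This is an empirical finding whose cause is unknown. All three lanes are therefore likely to contain slower bands above the monomer, and the student may mistake them for three independent verdicts against the position.

A fair test requires genes that encode no tag. The student should lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, bind the protein to a cation exchanger, and elute with a gradient to 500 mM NaCl. Fractions free of truncated chains should be pooled, concentrated and held overnight near pH 8.5. The site should be judged on this material, which ought to be mostly monomeric, although 20–30% dimer can persist.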